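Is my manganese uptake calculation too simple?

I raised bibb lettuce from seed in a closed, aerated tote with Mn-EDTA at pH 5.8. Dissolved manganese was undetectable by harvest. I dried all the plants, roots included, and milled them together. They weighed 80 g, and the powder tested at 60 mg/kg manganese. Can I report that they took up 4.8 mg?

Yes, 0.080 kg × 60 mg/kg = 4.8 mg, and you can report it as it stands. Manganese uptake gets overstated when people infer it from the decline in the solution, since sometimes over half of that decline is not found in the crop. Your figure comes from the plants themselves. Milling everything together also represents roots, old leaves and new leaves in proportion to their mass. Any manganese lost elsewhere in the tote never entered your calculation, so there is nothing to correct.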